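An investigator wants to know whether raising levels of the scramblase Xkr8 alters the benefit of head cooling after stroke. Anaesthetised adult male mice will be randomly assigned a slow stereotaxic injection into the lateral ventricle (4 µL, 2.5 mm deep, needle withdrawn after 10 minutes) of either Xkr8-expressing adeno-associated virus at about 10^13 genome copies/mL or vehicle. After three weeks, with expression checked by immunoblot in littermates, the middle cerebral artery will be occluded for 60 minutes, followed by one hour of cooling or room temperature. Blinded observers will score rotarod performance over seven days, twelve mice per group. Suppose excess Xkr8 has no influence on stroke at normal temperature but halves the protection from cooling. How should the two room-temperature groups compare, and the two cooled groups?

The injection is worth considering first, because a needle passing through cortex into the ventricle leaves a small injury, and 4 µL is an appreciable volume for a mouse ventricle. To distort your comparison, though, that injury would have to affect rotarod performance three weeks later and differ between groups. All the mice receive the same needle track and volume, delivery is slow, and acute swelling should have resolved well before occlusion. Any remaining damage should be shared and small beside that from 60 minutes of middle cerebral artery occlusion.

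Vehicle does not match the exposure to capsid and viral genomes, roughly 4 × 10^10 copies per mouse. That is an ordinary dose for this route, and it usually causes little lasting inflammation or motor impairment. Substantial toxicity would be expected to show up as poorer performance in the virus-treated mice at room temperature too. A control vector would strengthen the attribution to Xkr8, but there is little reason to expect the vector alone to halve the response to cooling.

On your supposition, the two room-temperature groups should perform about equally, with similar deficits and recovery over the seven days. Both cooled groups should do better than their room-temperature counterparts, but the cooled vehicle mice should do best, with the cooled Xkr8 mice about halfway between them and the uncooled animals. For illustration, if both room-temperature groups stayed on the rod for 100 seconds and cooled vehicle mice for 180, cooled Xkr8 mice should manage about 140. It is the benefit that halves, from 80 seconds to 40. The comparison that answers the question is therefore the interaction between virus treatment and temperature.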